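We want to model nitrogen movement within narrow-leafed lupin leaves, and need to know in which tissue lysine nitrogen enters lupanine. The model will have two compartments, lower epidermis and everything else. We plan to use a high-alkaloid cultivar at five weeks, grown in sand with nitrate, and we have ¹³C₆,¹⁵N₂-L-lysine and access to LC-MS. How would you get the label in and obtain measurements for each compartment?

The customary concern is too little product to detect, but that chiefly affects low-alkaloid lines, which you aren't using.

The harder matter is that you want separate readings from compartments that exchange material. Incubating each alone looks like a clean solution. However, breaking the connection can also alter survival, turnover or retention, and the resulting rates then describe only the isolated preparation.

Your epidermal compartment is a known case. Although it is a major producer, a peel has hardly any alkaloid left after six hours in medium. Your model would give it too little synthesis, and might invent an import flux to explain its contents in the living leaf. You can't count on recovering the balance from the medium, either, since the loss could be due to metabolism as well as to export or cell death.

Keep the compartments joined throughout labeling. Stand each detached leaf with its petiole in 5 mM labeled lysine in water, under normal growth conditions, alongside controls given unlabeled lysine. Collect at least three at 0, 6, 10, 18 and 24 hours, and only then peel, freezing both parts immediately.

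Measure labeled lysine and both forms of lupanine, normalized to mass and an internal standard. The source should tend to lead in labeled product and in percent labeling, allowing for pool size, while the lysine data will show whether supply is uneven. Rapid import could still fit those curves, so constrain the model with lysine decarboxylase and copper amine oxidase expression in freshly separated tissues.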